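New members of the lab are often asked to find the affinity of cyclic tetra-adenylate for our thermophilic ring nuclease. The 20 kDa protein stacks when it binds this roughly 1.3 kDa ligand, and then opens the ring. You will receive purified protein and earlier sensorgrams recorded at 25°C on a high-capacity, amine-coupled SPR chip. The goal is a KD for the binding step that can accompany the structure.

1. Treat the earlier KD as apparent. Tightly packed protomers can stack and cleave even at 25°C, and product release mimics dissociation. Affinity may be underestimated by well over tenfold.

2. Get the fully 2′-fluoro ligand and test its stability with enzyme by HPLC. It lacks the attacking hydroxyls, so it should report binding alone.

3. Couple six surfaces, halving the protein from 1 µM to around 30 nM. This matters most, because isolated protomers cannot stack.

4. Confirm that each can give a readable signal. Rmax equals immobilised RU × 1.3/20, so 200 RU yields at most 13 RU.

5. Inject each ligand over every surface in single-cycle mode, tripling from 0.1 to about 200 nM, with 120 s contacts and 600 s dissociation. This range suits nanomolar binding.

6. Graph the 1:1 KD against density and quote the native ligand's low-density plateau, where cleavage no longer contributes appreciably. Without a plateau, quote an upper bound.

7. Verify that the fluoro ligand gives about that value throughout. On-chip cleavage is inferred from limited evidence, and a shifting analogue KD calls for checks on avidity or mass transport.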